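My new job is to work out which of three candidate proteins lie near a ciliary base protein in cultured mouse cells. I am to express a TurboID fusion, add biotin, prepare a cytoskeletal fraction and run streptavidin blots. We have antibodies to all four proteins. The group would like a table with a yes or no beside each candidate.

Only one protein carries the ligase, so every "no" in my table would rest on a single direction of labeling. That bothers me. In isolated Dictyostelium centrosomes, γ-tubulin is faint whether BirA* sits on it or on neighboring CDK5RAP2, although the γ-tubulin fusion labels CDK5RAP2 strongly. Perhaps it takes up biotin poorly, though scarcity or exchange with the soluble pool would look the same. I don't know whether any of my mouse proteins behave that way with TurboID, so I should allow for it.

If my bait localizes properly, any candidate clearly above the ligase-only control gets a yes. For each faint one, I'll make a line with TurboID on that candidate and look for labeling of the original bait. I'll run both lines beside the control, with antibodies to place the bands.

I must judge each new fusion by where it goes and what else it labels, even if I can barely see its own band. Correct localization plus a separate original-bait band above background earns a yes. If nothing exceeds background, I'll troubleshoot. If only other proteins light up, I'll write "unconfirmed" and try another method.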